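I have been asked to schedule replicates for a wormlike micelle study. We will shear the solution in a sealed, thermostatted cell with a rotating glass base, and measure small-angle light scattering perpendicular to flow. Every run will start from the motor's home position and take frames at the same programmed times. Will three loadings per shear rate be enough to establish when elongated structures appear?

Temperature drift and evaporation come to mind first, but the sealed, thermostatted cell covers both.

What bothers me is that every repeat looks through the same sequence of spots on a moving window. Replication averages away errors that vary between runs, while faithfully preserving those that repeat.

At a given rate, each frame time corresponds to one plate angle. Glass fixtures can give streaks perpendicular to flow at some angles and not others, so three loadings could agree beautifully on a false onset. For our cell this is only a suspicion, but more loadings wouldn't test it.

I'll give the first session to running the program empty at the same optical settings, so that I have blanks at every imaged rotation. One at home could miss the problem. If I see streaks, I'll clean and repeat, then mask what persists with fixed sectors before any azimuthal analysis. After that I'll book three loadings, and judge their agreement on unmasked features alone.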